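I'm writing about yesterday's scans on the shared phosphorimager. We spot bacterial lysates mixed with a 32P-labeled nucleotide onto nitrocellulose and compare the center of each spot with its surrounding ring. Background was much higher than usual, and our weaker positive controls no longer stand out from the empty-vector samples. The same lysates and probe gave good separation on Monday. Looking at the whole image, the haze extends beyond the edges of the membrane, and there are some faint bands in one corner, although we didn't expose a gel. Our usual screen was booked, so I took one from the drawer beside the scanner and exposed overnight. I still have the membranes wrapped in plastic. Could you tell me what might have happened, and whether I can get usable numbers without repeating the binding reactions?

The borrowed screen most likely wasn't erased. The bands are probably a ghost of someone's gel, and the haze is background accumulated in the drawer. Your reactions can't explain that pattern, so re-exposing the membranes should give usable numbers.

1. Erase a screen, preferably your usual one, on the light box for 15 to 30 minutes, then scan it to confirm that it is blank.
2. Check the cassette and the outside of the wrap with a survey meter, and replace the wrap if it is damp or contaminated.
3. Expose the membranes for about as long as on Monday and use the same scanner settings. With a half-life of 14.3 days, 32P loses only about 5% per day, and decay cancels out of the fraction bound.
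4. Scan promptly in dim light and confirm that the weak positives separate from empty vector again.

If the bands return on the borrowed screen after erasing and a night in its cassette alone, the screen or cassette is contaminated, so set it aside and tell whoever manages the imager. If haze appears immediately on a second erased screen, have the scanner checked.

I wouldn't use yesterday's numbers, because uneven background distorts the center-to-ring comparison and subtracts poorly. You would only need to repeat the reactions if the controls still fail on a clean image.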